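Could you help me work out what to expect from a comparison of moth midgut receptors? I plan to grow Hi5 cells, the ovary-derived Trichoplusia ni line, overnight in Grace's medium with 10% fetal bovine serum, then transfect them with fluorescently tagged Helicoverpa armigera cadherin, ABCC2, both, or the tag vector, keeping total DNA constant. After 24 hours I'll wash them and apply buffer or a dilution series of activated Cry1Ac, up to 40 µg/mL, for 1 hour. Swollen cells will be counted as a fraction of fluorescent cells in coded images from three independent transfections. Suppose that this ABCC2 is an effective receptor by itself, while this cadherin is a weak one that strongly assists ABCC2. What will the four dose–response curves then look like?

The baseline depends on whether Hi5 cells have useful Cry1Ac receptors of their own. Trichoplusia ni larvae are susceptible, so the possibility is reasonable, but this ovary-derived line lacks the strong receptor expression of midgut and responds poorly to activated Cry1Ac. Endogenous receptors would have to cause substantial swelling within an hour to obscure the comparison, and the tag-vector series measures exactly that. Trace host ABCC2 might contribute to the weak cadherin response, but that background is shared and would not explain the extra sensitivity from co-expression.

Keeping total DNA constant may give the combined group half as much of each receptor plasmid, and some fluorescent cells may express only one. Co-delivered plasmids usually enter the same cells, however, and a roughly twofold reduction in expression should only trim the effect of strong cooperation.

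Plotted as percentage swollen against log toxin concentration, the tag-vector curve should stay essentially flat near the buffer value, with at most slight swelling at the highest doses. The cadherin curve should rise only at high concentrations and may not reach a plateau by 40 µg/mL. ABCC2 should give a sigmoid curve at much lower concentrations, reaching a plateau at which most fluorescent cells swell. The combination should lie furthest left, with a similar plateau because a cell can only be scored as swollen once. The EC50 will thus be lowest for both receptors, higher for ABCC2 and much higher for cadherin, with none measurable for vector. Cooperation will be clearest at low doses where cadherin alone does nothing and ABCC2 alone does little, so the dilution series should extend far enough, probably to the ng/mL range or below, to capture the foot of both sensitive curves.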